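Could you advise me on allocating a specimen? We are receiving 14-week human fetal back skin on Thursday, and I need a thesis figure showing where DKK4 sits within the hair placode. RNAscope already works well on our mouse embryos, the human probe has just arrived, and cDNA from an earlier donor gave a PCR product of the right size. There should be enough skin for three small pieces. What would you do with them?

The standard choice would be to fix all three and search for mouse-like DKK4 spots, but you would probably get blank slides that you could not interpret. In uncultured human fetal skin, DKK4 sits at background even in placodes expressing other WNT targets. A PCR product requires far less transcript than a visible pattern does.

Give each piece its own job.

1. Fix the first immediately. Only this piece represents native expression. Co-stain DKK4 with FGF20 or EDAR to locate placodes and check RNA preservation.
2. Make the second your probe control. Incubate it on a filter in DMEM containing 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2, at 37°C for roughly 20 hours.
3. Culture the third identically with vehicle replacing both proteins.

Beside your strongly stained mouse section, expect these to look negative, clearly positive and faint, respectively. Your legend can then say that native DKK4 is below detection. If the second piece fails, check the probe and proteins before writing anything. This expectation rests on little published work and does not settle whether DKK4 has a function.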